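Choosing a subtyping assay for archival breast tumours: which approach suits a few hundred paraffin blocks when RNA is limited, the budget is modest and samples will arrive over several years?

I would use the PAM50 genes on a NanoString nCounter, run through a core facility. It counts fragmented RNA without amplification, tolerates old blocks well, and runs twelve samples at a time, which suits a slow intake.

Have a pathologist mark the invasive tumour, macrodissect two to five 10 micron sections, and extract with an FFPE kit including DNase. Aim for 100 to 250 ng of RNA, towards the upper end if the DV200 is poor. Pilot a dozen blocks first, including your oldest and smallest.

Standard PAM50 centres each gene across the cohort, so calls can shift as samples accumulate. Start with a reference set of 50 to 100 tumours balanced for ER status. Borderline calls depend on which you pick, so classify all available tumours, then recentre each gene on the unweighted average of its subtype means. The benefit on nCounter is uncertain, so check that different starting sets agree, then fix the centring values and apply them throughout. Store aliquots of a few control RNAs to bridge runs and reagent lots, and cut sections only shortly before extraction.

RT-qPCR is a reasonable alternative if you have no nCounter access, although fifty genes means a lot of pipetting. Targeted RNA sequencing is better if yields are only 10 to 20 ng, and exome capture RNA-seq is worth the extra cost if you also want discovery data. Prosigna gives a clinically validated result, but costs much more. If money is very tight, ER, PR, HER2 and Ki-67 staining on tissue microarrays gives approximate subtypes, with weaker separation of luminal A and B.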